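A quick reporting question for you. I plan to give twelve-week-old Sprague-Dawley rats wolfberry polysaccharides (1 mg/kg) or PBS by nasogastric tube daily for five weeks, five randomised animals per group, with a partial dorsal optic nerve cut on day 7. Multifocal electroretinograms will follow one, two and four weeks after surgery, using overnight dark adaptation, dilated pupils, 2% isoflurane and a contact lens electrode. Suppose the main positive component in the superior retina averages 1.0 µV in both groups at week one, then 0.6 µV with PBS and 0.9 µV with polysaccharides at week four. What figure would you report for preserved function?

The multifocal electroretinogram extracts a local response from each stimulated patch of retina. Its main positive component comes largely from bipolar cells, with some inner retinal contribution, so it measures local electrical function and does not count surviving ganglion cells. A dorsal nerve cut mainly injures axons from the superior retina, which makes that a sensible region to follow.

The thing I would think over is the denominator, because your week-one recording comes seven days after the cut and two weeks into dosing. Could that distort the comparison? It would if the groups had already separated by then, since each would be scaled to a different starting value. But both average 1.0 µV, so the raw week-four difference and the difference in change give the same answer. Dark adaptation, pupil dilation, anaesthesia and electrode type are also common to both groups. The comparison holds, and the percentages simply need to be labelled as relative to week one after injury.

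The PBS group falls by 0.4 µV and keeps 60% of that amplitude. The polysaccharide group falls by 0.1 µV and keeps 90%. That is a difference of 0.3 µV, or 30 percentage points, and it makes the treated response 50% larger at week four. You could also describe it as a 75% smaller decline, but a ratio of two small changes is unstable with five rats per group, so I would lead with the absolute difference.

I would write: “Four weeks after injury, the superior retinal positive component retained 90% of its week-one amplitude with polysaccharides and 60% with PBS (0.9 versus 0.6 µV; difference 0.3 µV; five rats per group).” Add the 95% confidence interval for that difference, calculated from the individual animals' values.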